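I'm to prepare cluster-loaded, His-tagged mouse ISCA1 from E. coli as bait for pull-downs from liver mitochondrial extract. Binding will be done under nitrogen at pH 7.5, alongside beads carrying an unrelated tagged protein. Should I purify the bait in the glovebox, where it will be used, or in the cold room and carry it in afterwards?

Nonspecific binding comes to mind first, but the control beads will reveal that. What I haven't justified is letting the conditions of use dictate the conditions of preparation. They are separate choices, and an environment that suits a short experiment may not bring a protein through a whole purification.

Here the glovebox could cost me the bait. Tagged mouse ISCA1 can precipitate when purified anaerobically, yet come through in air with nearly a full, transferable [2Fe–2S] cluster. Nobody knows why, and ISCA2 purifies well without oxygen. With little soluble bait, I could miss real partners.

I lean towards the cold room, but reports from other labs disagree, so I'll try half a pellet each way in the same buffers. UV-visible spectra come first, because oxygen can change a cluster's type or attachment while leaving the protein loaded. A mismatch sends me back to the glovebox. With a match, I'll choose by the amount of soluble, loaded protein. If only the cold-room half survives, I'll ask for Mössbauer spectra of induced and uninduced ⁵⁷Fe-labelled cells to learn which cluster it held before lysis. In every case, the binding step stays under nitrogen.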